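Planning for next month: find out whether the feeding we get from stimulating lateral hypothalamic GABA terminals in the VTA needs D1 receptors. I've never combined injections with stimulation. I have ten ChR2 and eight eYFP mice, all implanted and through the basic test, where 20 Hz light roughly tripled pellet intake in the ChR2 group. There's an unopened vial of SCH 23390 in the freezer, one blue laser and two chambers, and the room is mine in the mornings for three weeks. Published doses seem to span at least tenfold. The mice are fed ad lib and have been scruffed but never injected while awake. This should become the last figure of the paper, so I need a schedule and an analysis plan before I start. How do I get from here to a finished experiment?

I'd give every mouse saline, 0.025 and 0.05 mg/kg SCH 23390 (intraperitoneally, 10 ml/kg) in counterbalanced order. Include the eYFP mice, since drugged animals may react to light they previously ignored. Freeze aliquots in saline, protected from light.

In week one, habituate with three saline injections, reconfirm evoked feeding and pilot both doses in spare mice, halving them if movement drops markedly.

In weeks two and three, test six mice per morning, with at least 72 hours between each animal's sessions. Inject 20 minutes before ten-minute off, on and off epochs, staggering chambers to share the laser. Score intake and locomotion blind.

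Fit a mixed model to absolute intake with mouse as a random effect, testing virus by dose by light. Count any surviving rise as optogenetic only if it exceeds the eYFP change at that dose. Reduced evoked feeding with intact movement supports D1 involvement, especially if fasting-induced feeding survives on a spare morning. Locating the receptors would require local infusions.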